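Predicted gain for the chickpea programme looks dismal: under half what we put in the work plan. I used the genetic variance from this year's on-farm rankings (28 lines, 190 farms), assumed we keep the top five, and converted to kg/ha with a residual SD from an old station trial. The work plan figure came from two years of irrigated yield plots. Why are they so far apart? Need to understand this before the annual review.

Most likely the two figures describe different things. Irrigated plots usually show larger genetic differences in kg/ha and higher heritability than farms do, so the work plan was probably optimistic for farmers' conditions. However, your conversion could also be understating the gain.

Rankings measure genetic spread relative to plot noise within farms, so the multiplier should be the on-farm residual SD, including judging error. If the station SD is half that, your predicted gain is halved too. Check the model scale as well: Thurstonian scores with residual variance 1 convert directly, whereas Plackett-Luce log-worths first need multiplying by roughly 0.85 to 0.90. That factor varies with replication and genetic spread, so a Thurstonian refit is safer for a trial your size.

Accuracy is the next suspect. At three lines per farm, you have about 20 rankings per line, which carry less information than 20 weighed plots. Keeping five of 28 gives a selection intensity of about 1.4, so see whether the plan assumed more.

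The quickest diagnosis is to write both predictions as intensity × accuracy × genetic SD, then swap one term at a time. Also express each as a percentage of its own environment's mean yield, which may close much of the gap.

For the review, present a range covering uncertainty in genetic variance and plausible on-farm SDs, and label the original target as irrigated gain. Next season, weigh all plots on 30 to 40 farms to calibrate the conversion.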